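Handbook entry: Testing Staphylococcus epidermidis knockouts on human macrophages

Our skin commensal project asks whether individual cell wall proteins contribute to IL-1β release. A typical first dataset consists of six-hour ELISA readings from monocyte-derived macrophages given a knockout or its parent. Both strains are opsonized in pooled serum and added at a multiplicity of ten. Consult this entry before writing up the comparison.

The serum step deserves attention, because it can favor ingestion of one strain. Extra intracellular knockout may then conceal weaker induction per bacterium.

1. Run both strains opsonized and untreated, because opsonization can change uptake and can itself lower IL-1β. Plate the inocula and compare growth in the medium to confirm equal input.
2. Centrifuge briefly to synchronize contact, allow 30 minutes, then apply antibiotics for an hour. Confirm killing of both strains so that external survivors aren't counted.
3. Wash, lyse gently, and plate to obtain the dose received. Percent uptake equals 100 × intracellular CFU / inoculum CFU. Cross-check by inside/outside staining, since plating misses rapidly killed bacteria.
4. At six hours, measure IL-1β and CFU from the same parallel wells, kept in antibiotics, because survival may differ too.
5. Include cytochalasin D and vehicle for each strain and serum condition, verifying the block by staining. This is essential because extracellular bacteria can also trigger release.

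Equal cytokine with more internal knockout suggests a masked contribution if the block lowers release. If release is unchanged, do not attribute the result to uptake.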